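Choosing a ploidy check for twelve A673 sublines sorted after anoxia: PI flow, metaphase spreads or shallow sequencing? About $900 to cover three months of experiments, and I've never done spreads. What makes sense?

I'd use PI flow for all twelve. It readily separates diploid, tetraploid and mixed cultures, and is cheap enough to repeat. That matters because Ewing cells sorted as diploid after severe hypoxia can develop tetraploid-sized nuclei within about ten passages in normal oxygen. A673 may differ, so check every line at the passage of use.

1. Fix about a million cells per line in cold 70% ethanol for at least two hours. They keep for weeks at −20°C, so you can fix every few passages and batch them.
2. Wash and stain equal cell numbers for 30 minutes in 50 µg/mL PI with 100 µg/mL RNase A.
3. Collect 20,000 singlets at low speed on a linear scale, gating on area versus width and leaving room for 8N.
4. Include never-hypoxic, passage-matched parental A673 every time and report G1 positions relative to it. Loss of the 2N peak with a new 8N peak indicates tetraploidy. For doubtful shifts, mix sample and parentals before staining and look for two G1 peaks.

Three monthly sessions might cost $300 to $450 with reagents, depending on your core's rates. Freeze early vials now, since sorted lines can drift, and use any diploid sublines early.

Save the remainder for two or three interesting lines. Spreads are better for actual chromosome counts, ideally 20 to 30 metaphases each with someone experienced helping. Shallow sequencing identifies gains and losses that flow misses, but generally can't detect a clean genome doubling, and running all twelve could consume your budget.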